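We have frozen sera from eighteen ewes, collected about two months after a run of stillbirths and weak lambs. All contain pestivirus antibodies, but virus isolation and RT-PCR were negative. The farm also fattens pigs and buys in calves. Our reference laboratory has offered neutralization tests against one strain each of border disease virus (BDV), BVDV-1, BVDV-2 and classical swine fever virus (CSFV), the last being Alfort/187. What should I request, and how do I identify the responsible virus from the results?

Ask for genotype 2 CSFV in the very first run, alongside Alfort/187. Alfort/187 belongs to genotype 1, and ewes infected with a CSFV-related ovine pestivirus can have titers tens of times lower against that genotype than against genotype 2. Their BDV titers tend to fall in between, so BDV could win on the offered panel simply because the better match is missing. Nothing would then prompt a CSFV follow-up.

1. Request two genotype 2 strains if possible, such as Diepholz and Catalonia01, because a serum can respond severalfold differently to them. Another genotype 1 strain is no substitute.
2. Complete the panel with BVDV-1, BVDV-2 and two BDV strains, one of them local. Include the Italian ovine pestivirus if the laboratory can get it.
3. Have all viruses tested side by side, with sera diluted to endpoint. Titers can reach the tens of thousands.
4. For each ewe, keep the highest titer for each species, and never average the CSFV genotypes. Divide the top species' value by the second. A ratio of four or more identifies the closest panel member, provided the ewes agree. Smaller ratios are indeterminate.
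5. If genotype 2 CSFV is at least four times higher than BDV and BVDV, suspect a CSFV-related ovine pestivirus, however low Alfort/187 is. Refer the result to the veterinary authority to exclude swine fever. Even a titer above that against the ovine virus does not prove CSFV infection.
6. Accept probable BDV only if it beats genotype 2 CSFV too.
7. Seek RNA in later placentas, fetuses or weak lambs and sequence it. A CSFV E2 blocking ELISA adds support but cannot separate the two viruses, and CSFV PCR targeting the 5′ untranslated region can cross-react.

This pattern rests on limited evidence, and its specificity is unmeasured. Older infections, mixed exposures or other related viruses may look different, so treat sequencing as your check.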